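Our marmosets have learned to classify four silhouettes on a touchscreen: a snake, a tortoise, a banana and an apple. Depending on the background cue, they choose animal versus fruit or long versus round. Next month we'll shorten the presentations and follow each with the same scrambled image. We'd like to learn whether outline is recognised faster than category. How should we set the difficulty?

Set it picture by picture, using detection. The scramble may erase the thin snake and banana most often. A marmoset choosing "long" after seeing nothing would then look quicker at outline, with no such help on animal versus fruit.

Teach a picture/no-picture choice, leave half the trials empty, and vary the mask delay. For each animal and silhouette, compute d′ = z(hit rate) − z(false-alarm rate). Change individual contrasts until these values are close at mid-range delays, verify in another session, and keep those contrasts for both classifications. Tuning overall accuracy cannot remove this imbalance.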